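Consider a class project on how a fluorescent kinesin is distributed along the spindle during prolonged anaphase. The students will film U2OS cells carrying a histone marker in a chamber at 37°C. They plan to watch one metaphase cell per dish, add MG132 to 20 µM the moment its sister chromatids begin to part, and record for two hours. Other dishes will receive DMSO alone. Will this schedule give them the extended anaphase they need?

The cells are human U2OS at 37°C, and under these conditions 20 µM MG132 given at anaphase onset holds anaphase for hours. The schedule is sound.

The cell line deserves a glance because the same schedule fails in Drosophila S2 cells at 25°C. Those cells leave mitosis despite the drug, probably because inhibition develops too slowly. With them, one starts by dosing many metaphase cells and keeping those that enter anaphase 30–60 minutes later. The class has no need for that long lead, which costs cells through metaphase arrest.

What matters here is promptness. Addition at onset, or 1–2 minutes before it, gives the arrest, whereas addition 1–2 minutes afterwards leaves anaphase its usual length. Students should have the drug ready to pipette and watch the chromosomes continuously. They can recognize an arrested cell by chromatids that stay separated and condensed long after the DMSO controls have exited. Since arrested cells can slip back to a metaphase-like appearance, the entire recording should be scored. The class should dose at onset as planned.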